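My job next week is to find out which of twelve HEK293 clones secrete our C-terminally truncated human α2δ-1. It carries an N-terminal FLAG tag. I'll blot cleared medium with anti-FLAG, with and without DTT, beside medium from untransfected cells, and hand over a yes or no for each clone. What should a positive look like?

Cross-reacting proteins in the medium are the obvious concern, but the untransfected lanes will expose those. More interesting is that I'll see one protein at two positions, depending on treatment. That causes trouble when the distance between them is read as lost material, since mobility can change while mass doesn't. This construct can fall from about 200 to 180 kDa on reduction while mostly uncleaved, for no known reason, and so appear to have shed δ.

Could that turn a yes into a no? My tag is at the N-terminus, which stays in the large band whether δ leaves or not. Cleaved and uncleaved molecules both count as secreted, and secretion is all I'm reporting.

I'll run the blots as planned. A positive should show a FLAG band at roughly 200 kDa unreduced and somewhat lower with DTT, both absent from the control.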